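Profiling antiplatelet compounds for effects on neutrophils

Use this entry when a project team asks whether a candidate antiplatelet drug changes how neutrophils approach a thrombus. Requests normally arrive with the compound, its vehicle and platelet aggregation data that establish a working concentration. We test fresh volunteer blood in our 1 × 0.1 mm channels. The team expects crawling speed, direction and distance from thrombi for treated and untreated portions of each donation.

1. Coat with 0.2 mg/mL fibrillar collagen, which supports large thrombi.
2. Add compound or vehicle, 1 µM DiOC6 and 2 µg/mL Hoechst directly to hirudinated blood, so that no rinse is needed. Use it within three hours.
3. Load 0.3 mL plus dead volume, enough for thirty minutes at 10 µL/min (100 s⁻¹). Higher shear makes steering less consistent.
4. **Grow thrombi for ten minutes, then film for twenty with blood still running.** Buffer or stopped flow leaves even vehicle cells slow and undirected, hiding any drug effect. Their cue probably requires ongoing platelet deposition.
5. Outline thrombi repeatedly, because their edges advance. Exclude rolling cells, then measure speed, step angles to the flow and distance to the nearest edge. Angles matter because platelet inhibitors can abolish direction while sparing speed.
6. Compare each donor's distances with equally many randomly placed tracks of matching length and speed, to allow for chance proximity. Interpret the compound only if vehicle cells show proximity and upstream bias.
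7. Include a separate washout control, since the size of that effect remains uncertain.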